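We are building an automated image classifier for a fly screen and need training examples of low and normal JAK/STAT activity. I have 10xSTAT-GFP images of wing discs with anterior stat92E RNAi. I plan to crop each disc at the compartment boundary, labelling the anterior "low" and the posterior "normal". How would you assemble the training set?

Take your "normal" crops from separate driver-only discs, matched for region, stage and imaging settings. JAK/STAT limits production of its ligand Unpaired, so your knockdown cells release extra ligand and overactivate the posterior, potentially changing its fate. Your proposed labels would teach the classifier that excessive signalling is normal.

Keep the anterior crops as "low", paired with control anteriors. If you need both classes within one disc, express dominant-negative Domeless anteriorly instead, because it traps the ligand. Its inhibition may be weaker, so verify both halves against controls before labelling.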